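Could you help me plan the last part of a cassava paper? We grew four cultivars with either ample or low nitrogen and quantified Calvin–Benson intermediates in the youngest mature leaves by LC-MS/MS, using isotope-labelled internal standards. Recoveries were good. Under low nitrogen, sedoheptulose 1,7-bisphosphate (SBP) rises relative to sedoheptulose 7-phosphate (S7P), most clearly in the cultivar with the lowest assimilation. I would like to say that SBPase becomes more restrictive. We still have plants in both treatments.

A quick write-up would treat all your SBP as substrate waiting for SBPase, when in cassava something like half may have no part in the cycle. An idle pool or a compound with the same analytical signature would pass your recovery tests. Whether that portion changes with nitrogen or cultivar is unknown, so it could produce your trend. Here is what I would do.

First, label all four cultivars under both treatments. This matters most, because a single shared correction would preserve any false difference. Deliver ¹³CO₂ at ambient concentration in humidified air, holding light and temperature at growth values. Freeze-clamp without shading at times spanning ten seconds to sixty minutes, with several late points and unlabelled controls.

Second, acquire every isotopologue of SBP, S7P and the other intermediates. After correcting for natural abundance, compute E = Σ(i × mᵢ)/n, with mᵢ the proportion carrying i heavy carbons out of n.

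Third, look at where the curves settle. Uniformly weak labelling calls for checking gas delivery and photosynthesis, especially in the starved plants. Where SBP keeps up with the rest, your totals stand. Where unlabelled SBP lingers beside well-labelled S7P, you need to discount it.

Fourth, estimate f ≈ 1 − m₀ from the late samples, and see whether it agrees with E divided by the enrichment of the well-labelled compounds. Publish (SBP × f_SBP)/(S7P × f_S7P) next to your original values. Describe it as an estimate that assumes the cycling pool is fully replaced and the remainder never labels.

Fifth, test the nitrogen effect on the whole profile with SBP included and excluded. If you cannot arrange labelling, build the paper on findings common to both and mark the ratio as unvalidated.

Should the corrected ratio still rise, you can suggest a shifted balance among enzymes. Calling SBPase limiting would take measurements of assimilation after altering its activity.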